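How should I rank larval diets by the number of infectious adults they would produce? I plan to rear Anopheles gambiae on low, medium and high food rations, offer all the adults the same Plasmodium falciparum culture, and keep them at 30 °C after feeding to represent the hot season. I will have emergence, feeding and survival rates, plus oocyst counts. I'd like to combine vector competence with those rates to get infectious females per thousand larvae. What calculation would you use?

The usual calculation multiplies surviving fed females by oocyst prevalence, and its flaw is that it counts every infected midgut as a future infectious mosquito. That works at moderate temperatures. However, a laboratory pairing of your two species is known to lose most of those infections at a steady 30 °C, with only around one oocyst-positive survivor in seven developing salivary gland sporozoites. Your totals could be far too large. If diet affects that fraction, perhaps through oocyst load, your ranking could change too.

The main fix is to measure glands in every diet group.

1. Rear enough females for repeated sampling, allowing for deaths in the heat, and replicate across independent feeds.

2. Dissect about 50 midguts per diet at the expected oocyst peak, before rupture.

3. Starting before you expect sporozoites, examine glands from 10–60 females per diet each day until prevalence stops climbing. Aim for the upper end, since positives may be rare. Early arrivals are no reassurance, because heat speeds up the parasites that succeed even while most infections fail.

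4. Fit the two sets of counts jointly. Midgut positives are binomial with probability O. Gland positives are binomial with probability O × C × F(t), where C is the share of infected females that convert and F(t) is a rising curve for the share of those that are positive by day t. You are assuming that infected and uninfected females die at the same rate.

5. Let each diet have its own O, C and timing. Don't plug in one seventh, which may not fit your strains and would hide any diet effect on C.

6. For your chosen day, calculate fed females per thousand larvae × survival to that day × O × C × F(t), and bootstrap for intervals.

Rank the diets on that final quantity, and use O × C as each diet's vector competence.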